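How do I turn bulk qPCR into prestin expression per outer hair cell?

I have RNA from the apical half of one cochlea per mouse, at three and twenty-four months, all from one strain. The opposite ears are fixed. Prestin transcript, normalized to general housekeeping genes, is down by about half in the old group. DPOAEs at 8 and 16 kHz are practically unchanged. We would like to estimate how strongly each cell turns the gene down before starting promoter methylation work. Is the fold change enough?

Count outer hair cells in the fixed ears first, because cell loss could explain your entire decrease. Unchanged DPOAEs do not establish equal cell numbers. Old mice with good hearing can lack roughly half to three quarters of these cells at low- and mid-frequency places while emitting almost normally. That range comes from males of one strain, so it cannot serve as your correction factor.

Stain young and old whole mounts with phalloidin and myosin VI. Count outer hair cells separately from inner ones in 100 micrometer fields spanning the region used for RNA, matching distances from the apex and adding fields where loss is patchy. Basal counts will not do, since the base may be spared. At each place, percent survival is 100 × old density / mean young density.

For a rough per-cell estimate, divide your expression ratio by the surviving fraction across that region. If half the cells remain, 0.5 / 0.5 = 1, suggesting no downregulation. This assumes similar ears and a stable housekeeping signal, so confirm it with quantitative in situ hybridization before pursuing methylation.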